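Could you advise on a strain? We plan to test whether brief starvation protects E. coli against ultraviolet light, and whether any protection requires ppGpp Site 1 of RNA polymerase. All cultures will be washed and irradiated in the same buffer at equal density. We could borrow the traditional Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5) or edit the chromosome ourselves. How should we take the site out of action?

Unequal shielding by the cultures is the usual concern, but your common buffer and matched densities cover that. I would think harder about asking a few altered residues to represent total absence. Such changes often leave some function, and a strong stimulus can make that remainder count. Bacteria carrying a supposedly switched-off, hyperactive enzyme for moving DNA can die out over successive passages, probably because a trickle of it is still made.

Your strong stimulus is the surge of ppGpp during starvation. If the altered site still responds, protection could persist, and you would wrongly call it independent of Site 1.

The traditional allele invites that error. Designed from low-resolution structures, it mainly removes phosphate contacts and spares guanine recognition. Its mild damage sensitivity understates the site's role, possibly through residual binding. Build β′ K615A I619A D622A Q623A instead, leaving ω intact. This disrupts the guanine pocket and makes cells nearly as sensitive as those without ppGpp.

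Since starvation pretreatment is a new use, run wild-type and ppGpp-null cells alongside at several ultraviolet doses. Before interpreting any surviving protection, titrate purified elongation complexes against 0.1 µM radiolabelled ppGpp and spot them onto nitrocellulose. Wild type should give a Kd near 17 µM, and your mutant should bind too weakly to fit.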